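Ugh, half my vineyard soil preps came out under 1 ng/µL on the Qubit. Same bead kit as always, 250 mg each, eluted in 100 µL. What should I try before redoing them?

Try concentrating them first, since even 0.5 ng/µL in 100 µL is 50 ng. A 1.8× magnetic bead cleanup eluted in 15 to 20 µL should give roughly four to five times the concentration. For amplicon PCR, they may be fine as they are.

Before that, reread a few using 10 µL in the Qubit high sensitivity assay with fresh standards, alongside an old extract you trust. If that reads low too, the assay is at fault. Otherwise, see what the low samples share:

- If they are sandy, dry or from deeper down, low biomass is likeliest. Pool two or three preps on one column and elute in 50 µL.
- If they are rich in clay or lime, DNA may be sticking to the minerals. Try adding sodium phosphate, pH 8, to about 100 mM before beating.
- If they came from one batch, check for a loose bead beater holder, precipitated lysis buffer or ethanol missing from a wash that needs it.

If you do have to redo them, take two poor soils and compare the usual prep with the phosphate version, eluting both in 50 µL after five minutes on the membrane. A jump with phosphate points to adsorption. If neither gives enough, move to a kit that takes several grams of soil.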